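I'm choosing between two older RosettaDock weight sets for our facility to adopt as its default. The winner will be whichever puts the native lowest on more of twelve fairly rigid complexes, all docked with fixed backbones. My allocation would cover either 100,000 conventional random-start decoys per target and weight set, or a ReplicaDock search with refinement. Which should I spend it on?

Spend it on ReplicaDock. Your choice depends on counting real passes, and random starts can inflate that count. The native is supplied in its funnel, while deeper wrong funnels may go almost unsampled, so you could adopt weights whose faults simply went unseen. For similar cost, ReplicaDock reaches lower refined energies and often uncovers those funnels.

Copy the protocol in full, including run length, temperatures, moves, constraints and pose selection. Under each weight set, refine the approximately 36,000 selected poses and run 1,000 identical refinements of the unbound monomers superimposed on the known complex. Overlay their interface energies against interface RMSD.

Count a failure when a populated wrong funnel is clearly deeper and remains so with bound backbones and equal refinement effort. Count a pass when the native is lowest with unbound backbones and independent trajectories using the same cap visit the same regions. Such passes are provisional, since this search also misses some basins. Set the remaining cases aside as inconclusive, and adopt the weights with the better record.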